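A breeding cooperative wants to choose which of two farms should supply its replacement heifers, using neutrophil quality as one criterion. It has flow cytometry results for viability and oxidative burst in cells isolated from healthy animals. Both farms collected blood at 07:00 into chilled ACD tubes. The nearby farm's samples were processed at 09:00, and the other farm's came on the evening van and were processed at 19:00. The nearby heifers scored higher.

A hasty ranking would credit the nearby heifers for a difference that transport alone could produce. Neutrophils keep entering apoptosis in refrigerated blood, in ACD as in EDTA.

Let V be the fraction of neutrophils negative for both annexin V and propidium iodide. Write V(t) = V(0) × S(t), where S(t) is the share of initially viable cells still viable after t hours. The measured ratio between farms is then the true ratio multiplied by S(12)/S(2). S stays near one for about three hours, but by twelve it may be roughly two thirds. Identical herds could therefore appear to differ by about a third. Burst also declines with storage.

The storage factor cancels when delays match, provided both herds' cells decay alike, and that assumption matters least when delays are short. So resample, keeping bleeding time + packing + travel + handover + margin ≤ 3 hours. Use a courier or isolate on site, and match delays between farms.

These rough values are too thinly supported to correct the existing results. Check the new schedule with paired immediate and delayed tubes before ranking.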